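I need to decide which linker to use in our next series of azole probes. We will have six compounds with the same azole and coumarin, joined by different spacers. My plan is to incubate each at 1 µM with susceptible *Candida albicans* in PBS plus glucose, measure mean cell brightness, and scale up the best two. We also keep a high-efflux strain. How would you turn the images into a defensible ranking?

Choose the loading medium before ranking anything. A working coumarin-azole at 1 µM can leave susceptible *C. albicans* dark in PBS with glucose yet label it in rich YPAD, so you risk discarding good linkers. Your analogs may behave differently. For each, split growing susceptible and high-efflux cultures into PBS, PBS with 2% glucose, and YPAD. Load at 1 µM for two hours, wash, and image at fixed settings alongside unstained cells. Pick a common medium that labels the susceptible strain and separates the pair, preferably YPAD, and rank background-subtracted brightness there.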